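Dear student,

A hasty reader takes a negative PCR on cat faeces to mean that the cat has no parasites. Yet inhibitors extracted alongside the DNA can hide an infection, and washing the faeces with chloroform and methanol beforehand reduces the interference. In general, a signal reflects both the target and whatever travels with it, so removing material can reveal more. Now to your proposal.

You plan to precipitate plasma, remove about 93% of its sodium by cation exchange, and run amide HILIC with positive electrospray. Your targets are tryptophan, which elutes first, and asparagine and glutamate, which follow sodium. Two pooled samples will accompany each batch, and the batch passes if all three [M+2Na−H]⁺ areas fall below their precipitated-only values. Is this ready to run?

Your cartridge corresponds to the wash, and sodium to the inhibitors, since it smothers ionization. The difference is that sodium is also part of the ion you measure. Removing it pulls that signal both ways, so your rule could reject perfectly good batches.

The evidence is slim, but polar amino acids eluting after sodium can give larger disodium peaks after desalting, probably because suppression was the tighter constraint. Only the earliest, least polar ones, like tryptophan, are known to drop. Rewrite the rule before you start. Pass batches on the fall in the sodium formate cluster at m/z 226.95, and record each adduct area without requiring it to shrink.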